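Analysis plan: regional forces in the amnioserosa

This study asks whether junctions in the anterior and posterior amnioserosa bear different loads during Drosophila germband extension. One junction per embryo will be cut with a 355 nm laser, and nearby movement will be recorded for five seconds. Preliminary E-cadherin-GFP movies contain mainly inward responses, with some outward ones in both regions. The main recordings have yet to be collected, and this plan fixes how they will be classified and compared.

The obvious analysis would compare the share of outward cuts between regions and call it tension. However, amnioserosa nuclei often underlie junctions, and hitting them correlates with outward movement. A regional difference in nuclear position could thus pass for a difference in force.

All new embryos will therefore also carry histone-RFP. A stack taken immediately before firing must show every nucleus outside the damage zone defined by pilot cuts. An assessor blind to movement will score hits from a second stack taken afterwards.

The primary comparison will use only cuts that spare nuclei. A particle image velocimetry vector v at position p will count as inward when v·(c−p) is positive, where c is the cut. We will report speed and inward fraction per embryo, alongside uncut and known tensed controls.

Hits will be reported separately and tabulated against direction. Because the mechanism and frequency of the effect are unknown, additional cuts will deliberately overlie nuclei. Preliminary outward cases will be listed as possible artefacts. We will consider local tension only where outward movement persists without nuclear damage.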